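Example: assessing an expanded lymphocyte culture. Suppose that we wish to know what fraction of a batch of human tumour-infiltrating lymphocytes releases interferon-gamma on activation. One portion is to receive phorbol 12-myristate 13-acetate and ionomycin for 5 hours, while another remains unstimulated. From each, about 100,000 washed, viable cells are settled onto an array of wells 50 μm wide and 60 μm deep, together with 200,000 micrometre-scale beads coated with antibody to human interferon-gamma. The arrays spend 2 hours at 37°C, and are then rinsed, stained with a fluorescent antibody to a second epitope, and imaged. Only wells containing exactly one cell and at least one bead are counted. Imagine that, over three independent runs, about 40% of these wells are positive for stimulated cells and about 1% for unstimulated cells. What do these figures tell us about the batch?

Each counted well reports on one cell, and the unstimulated portion shows that spontaneous release and nonspecific staining together contribute only about 1%.

We might wonder whether a bead collects enough cytokine from a single cell to register. A well of these dimensions holds roughly 120 picolitres. As a rough estimate, an activated cell releasing 10 to 100 molecules per second supplies 70,000 to 700,000 molecules in 2 hours, equivalent to 1 to 10 nanomolar if retained. Even if most diffuses away, a high-affinity bead beside the cell needs to capture only a few percent to carry thousands of molecules on one small, readily imaged spot. The clear, repeatable separation between the portions agrees with this. Only very weak secretors are likely to be missed, which would make little practical difference to the estimate.

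Subtracting the background, we conclude that about 39%, or roughly two in five, of the viable cells in this batch release interferon-gamma after this stimulation.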